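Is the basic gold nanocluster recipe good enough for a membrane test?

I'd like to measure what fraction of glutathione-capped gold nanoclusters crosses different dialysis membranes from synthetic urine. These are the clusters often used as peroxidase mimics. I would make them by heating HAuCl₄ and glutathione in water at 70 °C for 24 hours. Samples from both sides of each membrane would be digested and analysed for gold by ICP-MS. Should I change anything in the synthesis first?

No change is needed. The basic recipe is a handicap when you detect the clusters through their peroxidase-like reaction with tetramethylbenzidine. In that case, growing them at pH 10 gives around 30 times the activity you get at the mixture's own pH of about 2. You are measuring gold by ICP-MS, however. Digestion destroys the clusters, and a gold atom counts the same whether it came from a fast catalyst or a slow one.

Make one batch for all the membranes. Exchange it into buffer three times on 10 kDa spin filters, which helps remove small gold complexes that could be mistaken for clusters crossing, and then filter it at 0.22 µm. Run matrix-matched gold standards and a synthetic urine blank with your digests.

Multiply each concentration by its compartment volume. The fraction crossing is the gold on the receiving side divided by the gold loaded. Check that the two sides add up to the load, since clusters can stick to membranes. Stay with the synthesis you described.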